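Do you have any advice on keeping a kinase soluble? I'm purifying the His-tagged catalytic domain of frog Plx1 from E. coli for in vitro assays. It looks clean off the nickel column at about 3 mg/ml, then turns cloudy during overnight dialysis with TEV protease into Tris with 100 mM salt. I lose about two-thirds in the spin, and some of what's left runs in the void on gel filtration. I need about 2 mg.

The likeliest cause is the drop to 100 mM salt while the protein is concentrated.

1. Cleave at 4 °C and about 1 mg/ml in 50 mM HEPES pH 7.5, 400 mM NaCl, 10% glycerol and 1 mM TCEP. TEV tolerates this.
2. Add 1 mM EDTA after elution to catch leached nickel, removing it before any reverse nickel step.
3. Gel filter in at least 300 mM salt and flash-freeze the monomer in aliquots. You can dilute the salt away in the assay.

First, leave small aliquots overnight at 100, 300 and 500 mM salt, with and without TEV, then spin and run the supernatants on a gel. If only cleaved samples precipitate, keep the tag, which rarely bothers kinase assays. If everything precipitates, try an MBP fusion expressed at 18 °C.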